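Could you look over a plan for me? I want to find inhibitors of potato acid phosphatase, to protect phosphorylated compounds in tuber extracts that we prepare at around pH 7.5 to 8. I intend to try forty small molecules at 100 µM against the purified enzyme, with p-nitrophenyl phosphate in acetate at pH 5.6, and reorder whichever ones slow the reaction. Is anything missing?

Add a second run in Tris at pH 8 before rejecting anything. Cyclic AMP stimulates the bacterial acid phosphatase Hel at pH 5.6 but inhibits it at pH 8. Whether your potato enzyme does likewise is unknown, so acetate alone could hide the compound you need.

Stop timed samples with NaOH, read at 405 nm, subtract enzyme-free blanks, and divide each linear rate by the compound-free rate in that buffer. Allow longer if pH 8 is slow. Shortlist whatever reproducibly inhibits in either run, then confirm it in your extraction buffer at its working pH.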